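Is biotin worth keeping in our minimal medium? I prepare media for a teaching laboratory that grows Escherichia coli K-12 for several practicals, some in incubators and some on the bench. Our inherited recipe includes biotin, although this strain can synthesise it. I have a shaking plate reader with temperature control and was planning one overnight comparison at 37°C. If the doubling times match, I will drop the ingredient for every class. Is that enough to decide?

A match would only answer the question for 37°C. Making a vitamin can be costly without limiting growth, so a benefit can be absent at the optimum and present at another temperature. Staphylococcus aureus can respond to biotin this way, gaining at 30°C but not detectably at 37°C. Greater demand for fatty acid synthesis during membrane adaptation is a possible, unproven reason. The evidence is narrow and mixed across labs, so you need to check E. coli directly.

1. Choose temperatures before anything else. Pilot both media below, at and above the optimum, for example at 30, 37 and 42°C. Add your bench temperature, since classes use it.

2. Remove trace biotin with streptavidin if your ingredients might contain any. A few nanomolar could hide a difference.

3. Wash an overnight culture once and dilute it to OD600 0.0001 to limit carryover. Test any larger inoculum first, because it brings more biotin along.

4. Compare no biotin with 4 nM as a starting dose. A workable format is 500 µL per well in a shaken 48-well plate, read every 15 minutes. Include cell-free blanks and, if available, a biotin synthesis mutant, which should grow only when supplemented.

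5. Allow for the slower culture, using time = lag + doubling time × log2(target OD/starting OD). Going from 0.0001 to 0.1 takes about ten doublings, so cool runs may need much longer than a night.

6. Fit ln(blank-corrected OD) against time over each exponential phase, and divide ln2 by the slope to get the doubling time. Record the temperature and medium beside it.

Repeat with independent cultures. If the control works and you see no difference, try another temperature before starving the cells further. Drop biotin only for the conditions in which you have shown that it makes no useful difference.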